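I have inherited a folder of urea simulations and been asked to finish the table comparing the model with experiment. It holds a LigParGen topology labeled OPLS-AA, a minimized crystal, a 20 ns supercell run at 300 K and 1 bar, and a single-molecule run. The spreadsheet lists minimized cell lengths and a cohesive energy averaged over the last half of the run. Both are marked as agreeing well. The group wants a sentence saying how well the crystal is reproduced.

These entries come from two operations that never check for lasting order. A minimizer settles into the nearest energy well, and an energy average accepts whatever solid happens to occupy the box. A disordered solid full of hydrogen bonds can land near the sublimation enthalpy.

That matters because LigParGen computes its own charges, so I cannot borrow the reputation of tabulated OPLS-AA. For urea they are much stronger, and I should expect a dense amorphous solid by the time the averaging began. The charges are the likely explanation, though their effect has not been isolated.

I will open the trajectory before touching the table. If the molecular rows have vanished and the molecules neither travel nor turn, the solid is amorphous. Another polymorph would still show repeating order. Then I will compare charges and run tabulated OPLS-AA from the same starting supercell for at least 10 ns, with the three axes free to scale separately.

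I will report E(crystal)/N − E(isolated molecule) as a crystal's cohesive energy only where its N molecules remain ordered.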